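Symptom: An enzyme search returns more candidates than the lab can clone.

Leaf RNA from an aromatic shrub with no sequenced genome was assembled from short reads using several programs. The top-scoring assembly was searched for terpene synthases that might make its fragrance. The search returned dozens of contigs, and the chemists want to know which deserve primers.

Most people first take the longest hits from the RSEM-EVAL winner. However, that score chases completeness, and its size penalty lets many duplicates and misjoins pass. TransRate can rank assemblers nearly oppositely, so either alone largely dictates your choice.

Rescore every assembly with both, using identical reads and length cutoffs. Reports vary between labs, so check whether they disagree for your shrub. Then compare proteins recovered whole on single contigs, and duplicated BUSCOs. Since false transcripts waste cloning effort, give TransRate extra weight among assemblies with good full-length recovery, and search again.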